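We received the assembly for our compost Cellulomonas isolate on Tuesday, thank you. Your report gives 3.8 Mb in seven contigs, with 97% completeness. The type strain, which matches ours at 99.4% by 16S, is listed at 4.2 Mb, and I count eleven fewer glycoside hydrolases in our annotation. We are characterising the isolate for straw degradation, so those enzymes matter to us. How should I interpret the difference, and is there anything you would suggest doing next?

I would check the assembly before treating the difference as real. Cellulomonas is usually over 70% GC, where Illumina reads can cover some regions poorly. Assemblers that start from those reads, including Unicycler and hybrid SPAdes, can then omit whole gene clusters despite ample long reads. Seven contigs do not rule this out, and the 97% is an estimate from conserved genes, so it cannot vouch for individual hydrolases.

Check the report's methods. If short reads came first, ask for the long reads to be assembled alone with Flye or Canu, polished with the short reads and aligned to the current assembly. Extra regions with normal long-read depth but few short reads suggest missed sequence. Not every high-GC genome is affected, so let that comparison decide. If there are no long reads, a Nanopore run is worthwhile.

The difference could also be real. A 99.4% 16S match can occur between separate Cellulomonas species, and close relatives can differ by 400 kb. Submit both genomes to TYGS or calculate average nucleotide identity. Below about 95 to 96%, yours is probably a different species, and the type strain is only a loose guide. Annotation pipelines also label enzymes differently, so run both through the same gene caller and then dbCAN3, keeping calls supported by at least two of its methods.

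For any enzymes still missing, search the type strain's proteins against your contigs with tblastn to catch overlooked or broken genes, and check frameshifts by PCR and Sanger sequencing. Then map raw long reads to the type strain. Absence is convincing when the long-read assembly lacks the gene and reads join its neighbours without it. Until then, write "not detected in this assembly".

For straw, the families matter more than the total. Look for GH6, GH9, GH48 and GH5 cellulases, GH10 and GH11 xylanases, GH43 and GH51 side-chain enzymes, and AA10 oxidative enzymes, noting signal peptides and binding modules. Missing a few redundant glycosidases may matter little, whereas lacking GH48 could slow the attack on crystalline cellulose.

Meanwhile, I would carry on with the characterisation. Grow the isolate on 1% washed, milled straw, ideally beside the type strain and an uninoculated control, and measure mass loss, cellulase and xylanase. Assay the solids as well as the supernatant, since much of the enzyme can remain bound.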